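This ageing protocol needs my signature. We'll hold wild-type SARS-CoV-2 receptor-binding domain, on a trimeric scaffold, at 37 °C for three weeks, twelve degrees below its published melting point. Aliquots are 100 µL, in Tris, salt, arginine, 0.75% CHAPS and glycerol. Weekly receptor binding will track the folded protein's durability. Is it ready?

The margin assumes that the plentiful additives do nothing, yet abundance can make up for poor affinity. Ordinary amounts of the solvent DMSO, for instance, crowd a reporter dye out of its host molecule and flatten an enzyme assay. CHAPS probably binds unfolded protein, eroding our margin and making the antigen seem perishable.

I won't sign yet. This construct melts near 49 °C without detergent but near 37 °C in 0.75% CHAPS, so we'd begin with half of it unfolded. Findings elsewhere are mixed, with some proteins gaining stability, so I want fluorescence melting curves with and without CHAPS. I'll pencil in 25 °C, provided that it falls below the onset in our own buffer.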